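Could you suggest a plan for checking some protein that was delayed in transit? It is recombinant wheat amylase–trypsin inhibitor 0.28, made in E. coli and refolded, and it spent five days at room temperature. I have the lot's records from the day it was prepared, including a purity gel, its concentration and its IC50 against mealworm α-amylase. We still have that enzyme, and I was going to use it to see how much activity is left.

An inhibition assay registers damage when protein that once slowed an enzyme needs a higher dose to do so. It fails when fresh protein never inhibited, as can happen with amylase and trypsin for human-cell CM3 or Pichia-made 0.19, CM1 and CM3. Your lot already has a fresh IC50 against mealworm amylase, so go ahead with that enzyme. Run a dilution series under the original conditions, including matched-buffer controls and no-enzyme blanks. Fit the curve and report 100 × IC50(fresh) / IC50(shipped) as the percentage of activity left.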